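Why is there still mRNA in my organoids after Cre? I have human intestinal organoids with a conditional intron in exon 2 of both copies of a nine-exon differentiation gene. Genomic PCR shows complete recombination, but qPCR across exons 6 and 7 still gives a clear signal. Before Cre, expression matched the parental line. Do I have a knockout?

Most people would add more Cre, but recombination leaves the cassette's donor intact. It can splice onto exon 3, omitting exon 2's tail, and your assay still counts those transcripts. Measure the tail–exon 3 junction alongside your current assay, each as 100 × 2^(−ΔΔCt) percent of parental. Include untreated organoids, which may already skip partly. An absent junction fits a knockout if losing the tail causes a frameshift and early stop. If it stays in frame, move the insertion. Outcomes vary and skipping's frequency is unknown, so check yours, ideally including protein.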